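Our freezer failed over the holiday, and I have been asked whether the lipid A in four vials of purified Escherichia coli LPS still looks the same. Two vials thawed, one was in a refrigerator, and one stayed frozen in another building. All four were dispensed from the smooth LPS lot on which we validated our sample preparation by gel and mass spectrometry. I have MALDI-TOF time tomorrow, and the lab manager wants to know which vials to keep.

Do I need to work out hydrolysis conditions first? That matters when an unfamiliar strain arrives, particularly one of a new serotype. Its LPS can resist a treatment that cleaves its relatives, possibly because the core differs, and the spectrum hides the failure because intact LPS hardly registers. Such a strain needs a gel check, followed by stronger conditions and a second hydrolysis method if it resists.

These vials, however, hold one lot from one strain, and it is the very material on which our procedure was validated. Thawing has not given it another strain's core. I will use the routine treatment.

1. I will take equal portions from each vial in duplicate, dry them, and include a reagent blank.
2. I will dissolve each in 1% acetic acid with 1% SDS and heat them together at 100°C for one hour.
3. I will dry the hydrolysates, wash out the SDS with acidified ethanol, and rinse the pellets with 95% ethanol, centrifuging after each wash.
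4. I will dissolve the lipid A in chloroform and methanol and spot it with our usual matrix.
5. I will calibrate the instrument and collect negative-ion spectra with identical settings for every spot.
6. I will compare each vial with the one that stayed frozen, looking for phosphate loss at 80 Da below the main peaks and for missing acyl chains. The duplicates will show how much variation comes from preparation alone.
7. I will report the conditions and flag any vial that differs by more than that variation.

Extra acid or longer heating would only risk creating the same damage that I have been asked to look for. The ordinary hour is right, and tomorrow's booking can stand.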